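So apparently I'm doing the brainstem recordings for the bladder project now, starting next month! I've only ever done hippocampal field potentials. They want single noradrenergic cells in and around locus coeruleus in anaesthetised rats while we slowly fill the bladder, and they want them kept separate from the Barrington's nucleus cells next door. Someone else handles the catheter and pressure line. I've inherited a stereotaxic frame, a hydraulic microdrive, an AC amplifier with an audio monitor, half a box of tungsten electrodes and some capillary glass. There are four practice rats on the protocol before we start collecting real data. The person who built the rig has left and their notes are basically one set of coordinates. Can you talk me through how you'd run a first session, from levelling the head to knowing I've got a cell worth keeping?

Start with tungsten, around 2 to 5 megohms, filtered at 300 Hz to 5 kHz. Urethane, typically 1.2 g/kg, preserves bladder reflexes if your protocol allows it. Hold the rat at 37°C and confirm there's no withdrawal reflex.

Level bregma and lambda, then lower the nose 15 degrees. Drill about 3.6 mm behind lambda and 1.2 mm lateral, avoiding the transverse sinus. Your inherited coordinates may assume a different tilt.

Descend listening. Expect busy cerebellum, quiet ventricle, then LC about 5.5 to 6.5 mm below the surface, so slow down from 5 mm. Activity when you move the jaw means mesencephalic trigeminal nucleus, so retract and try 0.2 mm medially.

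LC cells have broad, often notched spikes, fire steadily at 0.5 to 5 Hz, and burst then pause after a contralateral hindpaw pinch. Keep one that's at least three times the noise, has a clean refractory period and holds for five minutes.

Barrington's lies just ventromedial, and both nuclei can respond to filling, so that won't separate them. Test your last cell for inhibition by clonidine (10 to 20 micrograms/kg intravenously), mark the site with a borrowed current source (10 microamps, 10 to 20 seconds), and stain for tyrosine hydroxylase. Cut each practice brain before the next rat, and switch to glass if isolation is poor.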